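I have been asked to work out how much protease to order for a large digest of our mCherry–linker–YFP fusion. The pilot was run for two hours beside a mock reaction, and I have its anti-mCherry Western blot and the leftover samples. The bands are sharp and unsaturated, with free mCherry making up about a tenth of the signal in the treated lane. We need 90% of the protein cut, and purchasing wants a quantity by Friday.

The order depends on how far the pilot really went, so I need to settle that first. I could divide the product signal P by product plus uncleaved signal, P + U, and call it 10%. But that assumes a free mCherry molecule gives as much signal as an intact fusion. Free mCherry can be detected so poorly that the estimate comes out five or more times too low, even with sharp, linear bands. If half the protein is already cut, I would be buying far too much enzyme.

First I'll rerun the leftovers and probe with both anti-mCherry and anti-GFP, which recognizes YFP, calculating a fraction for each. A mismatch would expose bias. A match would reassure me only partly, since these two halves are similar in size and could be lost alike.

Next I'll compare precursor bands at equal loading, using f = 1 − U(treated)/U(mock). This is noisy when little is cut, and it counts stray degradation too, but it compares a species with itself. If much more signal leaves the precursor than appears in the product, I should suspect the product band.

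I'll also digest an aliquot to completion and put it on the same membrane as an equal amount of uncut protein. That gives k = P(fully cleaved)/U(uncleaved), and then f = P/(P + kU). Should k be 0.1, my tenth becomes 53%. Should it be near 1, the original reading stands. I can't borrow a value, because the evidence for this effect is limited and poor transfer is only a suspected cause.

Finally, I'll measure FRET loss in solution, scaled between uncut and fully cut controls, so that one estimate involves no membrane.

Until then, I'll tell purchasing that the quantity is pending. All I know is that the product supplies a tenth of the signal, and actual cleavage may be much higher.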